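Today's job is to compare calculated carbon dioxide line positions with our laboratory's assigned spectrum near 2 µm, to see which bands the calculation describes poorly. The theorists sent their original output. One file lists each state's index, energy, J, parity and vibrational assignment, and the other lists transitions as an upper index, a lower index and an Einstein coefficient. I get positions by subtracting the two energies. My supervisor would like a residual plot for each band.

I should join the two data sets directly on their quantum numbers and calculate observed minus calculated positions.

I would be slower to do that with a compiled database in which upper J has to be inferred from a separately stored P, Q or R. That letter can be wrong while the position and lower state remain right, so I would first identify the lines in the parent list by lower state, wavenumber and intensity. Here I already hold the parent list. Each transition points to a state record that supplies both its upper energy and its upper J, and there is no separate letter to disagree with them. Testing E″ + ν would simply return the energy I started from.

So I will attach the state labels through the indices, put both data sets into the same notation, and merge on vibrational assignment, J and parity for both levels. I will impose no wavenumber window, since large differences are what we are looking for. The plots will go out with a separate list of unmatched lines.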